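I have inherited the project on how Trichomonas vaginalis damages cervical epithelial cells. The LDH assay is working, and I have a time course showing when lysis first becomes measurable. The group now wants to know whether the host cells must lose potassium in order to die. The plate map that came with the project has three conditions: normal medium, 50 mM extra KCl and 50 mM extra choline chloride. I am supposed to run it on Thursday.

What would I conclude if both additions rescued the cells? I could not tell equal potency from two different curves that had both bottomed out. That happens with amoebae, where sodium and choline are protective themselves. The evidence is narrow and may not extend to trichomonads, so my own curves must settle it.

I will set up doubling concentrations, roughly 1.5 to 50 mM added cation, for KCl, choline chloride, NaCl and potassium sulfate, remembering that the sulfate carries two potassiums. Salts go in immediately before parasites, and I will sample at the earliest useful time. Every dose needs a parasite-free partner for background subtraction and for rejecting harmful doses.

With killing in normal medium scaled to 100%, I can fit sigmoids with free lower plateaus and extract the half-inhibitory concentrations. My test is whether control-to-KCl ratios sit convincingly above one while sulfate tracks KCl. If potassium barely works, I may need higher doses, provided the cells tolerate them.

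Even a clear shift might reflect an action on the parasite, so host channel knockdown comes next.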